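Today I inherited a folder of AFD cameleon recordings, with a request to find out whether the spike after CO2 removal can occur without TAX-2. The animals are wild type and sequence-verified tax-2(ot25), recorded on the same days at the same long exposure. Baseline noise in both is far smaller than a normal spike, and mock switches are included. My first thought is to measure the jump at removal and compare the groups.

Would I need another strain? I would if these were promoter mutants such as p694, whose behavioral defects don't guarantee complete loss of function in AFD. But ot25 is a null, and these recordings are clean enough to reveal a spike, so my straightforward comparison stands. For each worm I'll calculate (Rf − R0)/R0, taking R0 at 16–8 seconds before removal and Rf at 8–16 seconds afterward. Then I'll compare genotypes and mock switches. If a spike persists in the mutant, I can report that it occurs without TAX-2.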